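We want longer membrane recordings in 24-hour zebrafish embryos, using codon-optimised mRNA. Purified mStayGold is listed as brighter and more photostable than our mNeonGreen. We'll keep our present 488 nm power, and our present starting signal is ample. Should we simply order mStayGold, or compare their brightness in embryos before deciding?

You are applying figures from a test tube to an animal, and predictions moved like that tend to preserve advantages that the new setting may not offer. This does happen here. In such embryos mStayGold is only about as bright as mNeonGreen, for unknown reasons, so anyone who cut the power on the strength of the listing would underexpose.

To hurt you, though, the missing brightness would have to be something your plan relies on. You are leaving the power alone and need only the signal you already have. Whether mStayGold is equal or brighter, you would choose it, because its slower bleaching does hold in these embryos.

Order it with your existing membrane tag and codon optimisation, and record at your usual settings.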